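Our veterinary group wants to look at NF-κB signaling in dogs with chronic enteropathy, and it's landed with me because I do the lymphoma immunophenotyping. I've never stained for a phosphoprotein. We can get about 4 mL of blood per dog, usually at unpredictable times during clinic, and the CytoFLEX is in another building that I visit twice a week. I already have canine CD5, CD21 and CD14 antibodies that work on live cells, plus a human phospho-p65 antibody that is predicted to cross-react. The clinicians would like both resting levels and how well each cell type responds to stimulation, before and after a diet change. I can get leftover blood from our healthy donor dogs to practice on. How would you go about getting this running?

I'd stimulate and fix whole blood at the clinic, freeze it, and stain in batches. First, though, use donor blood to show that the p65 antibody works in dogs. Look for a stimulated shift that an IKK inhibitor reduces, ideally backed by a western blot. If it fails, try another clone or IκBα loss.

Next, test your surface antibodies after fixation and methanol. Any that lose binding can go on beforehand in methanol-tolerant dyes such as Alexa Fluor 488 or 647. Intracellular CD3, clone CD3-12, is a good fallback for CD5.

Collect into heparin and start at a consistent interval, ideally within an hour. Use 200 µL each for immediate fixation (your resting level), vehicle, PMA at 100 nM with ionomycin at 1 µg/mL for lymphocytes, and LPS at 1 µg/mL for monocytes. Try 5, 15 and 30 minutes at 37°C on donors, then choose one. Stop with warm lyse/fix buffer for 10 minutes, wash, and freeze at −80°C in PBS with 10% glycerol. After thawing, permeabilize in 90% methanol on ice for 30 minutes, wash twice and stain.

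Before enrolling, compare fresh with frozen aliquots and repeat a few donors to learn normal variation. Run each dog's before and after samples together alongside a frozen reference, reporting resting median fluorescence and fold change over vehicle for each cell type.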